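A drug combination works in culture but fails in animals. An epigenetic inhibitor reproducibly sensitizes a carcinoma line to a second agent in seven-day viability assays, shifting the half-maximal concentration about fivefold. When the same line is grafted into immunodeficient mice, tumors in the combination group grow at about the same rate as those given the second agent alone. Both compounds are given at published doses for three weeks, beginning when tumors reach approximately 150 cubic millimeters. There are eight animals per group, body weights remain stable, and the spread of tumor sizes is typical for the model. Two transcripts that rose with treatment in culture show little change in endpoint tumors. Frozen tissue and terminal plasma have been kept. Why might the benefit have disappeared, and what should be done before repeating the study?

Most likely the inhibitor did not adequately engage its target in the tumors, though the unchanged transcripts don't prove it.

1. Measure its target mark in the frozen tumors first, alongside treated cultured cells.
2. If the mark is unchanged, measure plasma and tumor drug by LC-MS, allowing for protein binding and time since dosing. Low exposure calls for changing the formulation, dose or frequency.
3. If the mark has changed, reprogramming may have come too late. Try a week of pretreatment, starting with smaller tumors.
4. Compare the second agent with vehicle, and adjust its dose if the effect was negligible or nearly maximal.

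Before repeating, pilot three or four mice per dose, measuring both mark and transcripts. If only the mark responds, sensitization may be culture-specific, since a chromatin regulator can control different genes in monolayers and tumors. Check which genes changed in your frozen tissue, and retest the combination in 3D culture or another model.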